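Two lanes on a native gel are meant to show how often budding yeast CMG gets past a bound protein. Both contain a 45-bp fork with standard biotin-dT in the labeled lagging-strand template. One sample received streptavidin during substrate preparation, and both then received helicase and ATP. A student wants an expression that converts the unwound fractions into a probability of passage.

The telling detail is that streptavidin reached this short fork before CMG did. Let L be the fraction of bare forks loaded and U the chance that a loaded helicase finishes. The control yield is LU.

With protein present, loading becomes L′. If a fraction f of forks retains the obstacle and CMG passes it with probability p, the yield is L′U(fp + 1 − f). Dividing gives:

R = (L′/L)(fp + 1 − f).

Reading R as p thus requires equal loading and full occupancy, and neither is assured. Early binding can lower R to roughly one half even with free passage. Hindered loading is the inferred cause, which you can check by comparing both orders of addition.

To make L′ equal L, assemble CMG on unoccupied forks with ATPγS, then saturate with the roadblock, then add ATP and excess biotin.

To keep f near one, choose traptavidin or a PEG4 spacer, since streptavidin's grip on standard biotin-dT is secure in single strands but weaker in duplexes. Measure f on the duplex after a matching biotin chase without CMG. R then estimates p.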